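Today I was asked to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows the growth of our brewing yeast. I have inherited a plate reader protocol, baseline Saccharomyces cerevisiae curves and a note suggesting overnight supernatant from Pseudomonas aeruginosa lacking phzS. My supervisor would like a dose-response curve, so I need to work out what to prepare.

First I must secure a source that really contains the compound. Blocking PhzS ought to trap 5MPCA, but overnight Pseudomonas medium can be nearly devoid of it. I could wrongly call the yeast resistant.

I will use K-12 E. coli expressing phzA-G, phzM and phzS carrying the nucleotide 998 frameshift. It needs a night shaking in LB at 30 °C, with plasmid selection for good yield, assuming my yeast tolerates the antibiotic. Then I will pellet the cells and filter the liquid. Empty-vector, phzA-G-only and unbroken-pathway cultures get the same handling.

Since findings vary among labs, I will book LC-MS and look for the positive ion at m/z 239.0815 in both candidate sources.

Fresh dithiothreitol at 5 mM makes the filtrate more active against bacteria. Neither that benefit nor the dose is established for fungi, so I will titrate dithiothreitol alone and compare all filtrates with and without it. My twofold series will start at full strength and stay well aerated. Any effect beyond the controls belongs to 5MPCA and its red derivatives together.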